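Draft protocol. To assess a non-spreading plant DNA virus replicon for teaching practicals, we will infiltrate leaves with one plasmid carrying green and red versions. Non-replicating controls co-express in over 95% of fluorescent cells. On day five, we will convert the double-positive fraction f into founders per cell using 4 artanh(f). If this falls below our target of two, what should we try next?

Comments. Poor co-delivery is the obvious worry, but your controls exclude it. Notice instead that the formula has a proportion built in. When a built-in value is wrong, the output inherits the mistake. Dividing a rat's pause by its meal size, for instance, presumes an empty gut, and so credits small meals with the effect of earlier food.

Your formula presumes equal colour shares. Imbalance reduces doubles, so you could reject an adequate replicon. Linked replicons arrive together, yet one can contribute under a third of founders, which may halve the estimate. Before changing anything, estimate share and number together.

1. Rescore each repeat as green-only (G), red-only (R) and double (B).
2. Calculate ln(1 + B/R) for green founders and ln(1 + B/G) for red.
3. Judge their sum against your target, bootstrapping whole leaves for an interval.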